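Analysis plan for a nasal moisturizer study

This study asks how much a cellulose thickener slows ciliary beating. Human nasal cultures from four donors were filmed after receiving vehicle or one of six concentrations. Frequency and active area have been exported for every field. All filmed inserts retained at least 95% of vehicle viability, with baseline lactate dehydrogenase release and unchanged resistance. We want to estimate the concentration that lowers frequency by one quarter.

Fit frequency against log concentration using every dose, accepting fields with visible beating and active area above the noise floor. That check becomes unreliable when treatment kills tissue, because dead cultures can yield convincing values for both video measures. These inserts stayed viable and intact throughout the range, so no cytotoxicity exclusions are needed.

Use insert means normalized to each donor's vehicle, and allow for donor differences in a sigmoid fit. Report where the curve crosses 75% of control, with a confidence interval, or state that it never does.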